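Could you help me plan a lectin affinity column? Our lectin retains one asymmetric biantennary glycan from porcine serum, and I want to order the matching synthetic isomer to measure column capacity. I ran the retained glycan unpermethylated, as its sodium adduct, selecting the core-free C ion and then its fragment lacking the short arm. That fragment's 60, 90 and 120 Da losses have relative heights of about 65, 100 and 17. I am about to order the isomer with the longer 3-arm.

Hold the order, because you probably need the 6-arm isomer. Cleaving the 3-arm last makes a 1→6-linked mannose give roughly 4:6:1, which matches your peaks. For 1→3, the 90 Da loss must exceed both others at least fivefold.

First, repeat the experiment from the intact glycan, removing the core after the short arm. Next, try both routes on any known 6-arm standard, since these ratios come from just one instrument. If both samples shift to about 5:3.5:1 with the core removed last, buy the isomer with the longer 6-arm for your capacity measurement.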